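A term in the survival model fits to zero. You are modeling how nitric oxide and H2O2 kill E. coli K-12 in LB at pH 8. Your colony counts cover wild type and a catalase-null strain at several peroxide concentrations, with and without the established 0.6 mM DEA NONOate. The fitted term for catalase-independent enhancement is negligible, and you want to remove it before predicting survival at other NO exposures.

Measure the mutant at 0.06 mM donor with 0.5 mM H2O2 before removing anything. Sensitization through respiratory blockade saturates at low donor doses, whereas surplus NO protects, so your zero may represent two effects canceling. Add 0.15 and 0.6 mM donor, with untreated and single-agent controls. Using surviving fractions, S, plot log10[S(both) / (S(donor) × S(H2O2))] against donor dose. Negative values that return toward zero as the dose rises mean the model needs both sensitizing and protective terms. Drop the term only if sensitization is absent across donor and peroxide doses.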